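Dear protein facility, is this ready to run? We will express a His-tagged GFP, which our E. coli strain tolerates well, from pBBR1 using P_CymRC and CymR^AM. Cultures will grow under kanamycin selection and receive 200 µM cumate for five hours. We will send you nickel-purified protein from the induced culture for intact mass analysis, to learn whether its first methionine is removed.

Losing the plasmid might concern some people, but you are selecting for it.

Your regulator is a sensitized one, and such switches can be less firmly off. Indeed, the S110G and A171V substitutions in CymR^AM raise leak and narrow titration on pBBR1, which is why experiments needing tight control restore Ser110 and Ala171.

For that to mislead you, the answer would have to depend on an uninduced state or an intermediate dose. Yours depends only on the mass of the purified protein. Any GFP made early is the same harmless product and simply joins the harvest. Keep CymR^AM, induce and purify as planned, and send us the sample.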